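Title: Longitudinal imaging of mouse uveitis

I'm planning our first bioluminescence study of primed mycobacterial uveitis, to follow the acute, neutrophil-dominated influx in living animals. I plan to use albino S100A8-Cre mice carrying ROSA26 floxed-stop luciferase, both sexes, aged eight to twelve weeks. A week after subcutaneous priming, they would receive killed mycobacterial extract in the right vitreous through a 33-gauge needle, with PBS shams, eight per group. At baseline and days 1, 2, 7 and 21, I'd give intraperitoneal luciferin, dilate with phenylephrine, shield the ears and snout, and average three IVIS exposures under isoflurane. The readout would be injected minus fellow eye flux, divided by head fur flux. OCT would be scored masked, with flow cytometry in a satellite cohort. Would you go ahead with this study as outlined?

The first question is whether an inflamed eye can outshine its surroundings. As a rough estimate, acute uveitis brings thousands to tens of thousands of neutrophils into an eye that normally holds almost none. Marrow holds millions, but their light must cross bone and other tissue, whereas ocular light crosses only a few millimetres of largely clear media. Nearby skin has no such covering, however, so does S100A8-Cre leave enough contrast? Cell counts cannot answer that. What is known comes from limited experimental data: this line's skin glows before induction, and live imaging shows no reliable difference between eyes despite abundant neutrophils. Whether skin causes that failure is untested.

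The controls would give no advance warning. Symmetrical baselines and flat shams are expected anyway, OCT and cytometry confirm cells rather than detectable light, and subtraction removes average background while leaving its variation.

The study should use LysM-Cre, which does give acute contrast, with cytometry establishing the neutrophil share of its broader myeloid signal. First image about four inflamed mice and four shams, proceeding if the day 2 readout exceeds both baseline and sham values.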